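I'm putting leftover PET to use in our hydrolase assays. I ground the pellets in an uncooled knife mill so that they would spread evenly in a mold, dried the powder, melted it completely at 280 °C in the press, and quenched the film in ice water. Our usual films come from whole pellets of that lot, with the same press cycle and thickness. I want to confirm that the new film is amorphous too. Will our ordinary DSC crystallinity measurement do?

Yes, it will. Grinding becomes a concern when the enzyme receives the powder as it leaves the mill. In that case, some mobile amorphous PET may have become rigid and less digestible without any rise in crystallinity, and you would need to compare glass-transition step heights. Your powder was fully melted afterward, which erased that history. The film's phase structure was set by the quench, just as in your usual films.

Cut three 5–10 mg pieces from each type of film, including the center and the edge, and dry them at room temperature. Scan from 0 to 300 °C at 10 °C/min and use the first heating, which reflects the film as you made it. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy, then divide by 140 J/g.

If crystallinity is low and agrees with your usual film within replicate scatter, go ahead with the assays. If it is higher, press another film and get it into the ice water faster.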